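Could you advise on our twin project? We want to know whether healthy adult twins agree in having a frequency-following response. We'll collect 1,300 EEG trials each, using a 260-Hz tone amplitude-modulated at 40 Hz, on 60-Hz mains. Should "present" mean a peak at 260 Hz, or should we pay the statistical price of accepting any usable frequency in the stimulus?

Your first definition hangs a yes-or-no label on one hallmark. When some true positives lack the hallmark, variation in form gets recorded as absence. Cell physiologists face this with proton channels: requiring large currents would probably exclude many small cells that really have the channel.

For you, the hallmark is the carrier peak. Limited evidence shows that a few healthy people have a detectable response only at a sideband, which lies one modulation frequency above or below the carrier. A pair could thus be labelled discordant when both twins follow the tone.

I'd pay the price. Your sidebands are 220 and 300 Hz, but 300 Hz sits on a mains harmonic, so leave it out. In every twin, compare power at 220 and 260 Hz with the mean of 20 surrounding noise bins. Score "present" if either ratio exceeds 4.05, which allows for two tests, and note which one did.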